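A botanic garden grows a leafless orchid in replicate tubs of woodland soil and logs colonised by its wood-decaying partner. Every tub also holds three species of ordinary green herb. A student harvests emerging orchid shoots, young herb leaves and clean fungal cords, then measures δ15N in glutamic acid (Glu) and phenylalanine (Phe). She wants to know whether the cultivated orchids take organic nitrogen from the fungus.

**Question 1. If they do, what will TP = (Glu − Phe + 8.4)/7.6 + 1 give?**

It will probably give a trophic position of 1 or a little less, although feeding on a fungus suggests 3 or more. The equation treats Phe as a fixed record of the source. In such plants, Phe may gain 10–20‰ over the fungus while Glu stays about level, wiping out the gap the fungus created. Growing them in tubs does not remove this problem.

**Question 2. What should she calculate instead?**

Treating each tub as a plot, she should find orchid minus mean herb δ15N, and orchid minus cord δ15N, separately for Glu and Phe. Uptake is supported when both exceed the herbs by more than the herbs vary, and Phe has the larger offset from the cords. Against the herbs, either may lead.

**Question 3. How far can she trust a positive result?**

It is suggestive, because fungal offsets have seldom been measured. She should check that the cords have a TP around 2–3, and use a tracer to confirm transfer. The enrichment does not establish carbon supply or how dependent the orchid is.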